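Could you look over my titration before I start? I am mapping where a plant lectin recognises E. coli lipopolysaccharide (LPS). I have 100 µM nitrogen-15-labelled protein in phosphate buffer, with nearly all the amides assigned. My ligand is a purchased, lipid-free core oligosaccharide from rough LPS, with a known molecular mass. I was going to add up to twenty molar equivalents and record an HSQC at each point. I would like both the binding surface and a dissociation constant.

Your design is sound, so run it as planned. Rough LPS causes trouble when it is intact, because lipid A drives it into poorly dispersed aggregates and little may reach the protein. In that case I would start with smooth LPS and forgo the affinity. Your oligosaccharide has no lipid, so it dissolves freely and molar equivalents mean what they say.

Make a concentrated stock in the protein's buffer and match the pH. Collect spectra at 0, 0.5, 1, 2, 5, 10 and 20 equivalents, correcting the concentrations for dilution. For each amide, take Δδ = √(ΔδH² + (0.14ΔδN)²), then see whether those above twice the standard deviation form a patch on the lectin.

If the peaks move steadily, indicating fast exchange, fit them together to the usual single-site equation, Δδ = Δδmax × [(P + L + Kd) − √((P + L + Kd)² − 4PL)]/(2P). Here P and L are total protein and ligand concentrations. Lectins often bind sugars weakly, so add further points if the curves have not begun to level off.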